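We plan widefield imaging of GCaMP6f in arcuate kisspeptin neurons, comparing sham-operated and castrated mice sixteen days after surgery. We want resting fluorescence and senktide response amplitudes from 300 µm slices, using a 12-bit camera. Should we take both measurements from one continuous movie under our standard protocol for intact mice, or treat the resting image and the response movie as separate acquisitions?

You are asking one intensity scale both to preserve a difference between groups and to hold large excursions on top of it. When a treatment moves the baseline a long way, those demands compete, since the brighter group has already spent much of the available range. In a single standard movie, castrated slices could look fine at rest and then clip in senktide, leading you to underestimate their response.

Such a shift is expected in these neurons. Gonadectomy can increase resting fluorescence severalfold despite a constitutive promoter and apparently equal indicator protein. Higher resting calcium is possible, but brightness alone won't prove it.

Separate acquisitions are therefore the better choice. First photograph every slice at one common, nonsaturating setting, and use background-subtracted, event-free fluorescence for the resting comparison.

For the movies, pilot your strongest senktide application in sham and castrated tissue. Unless one light level suits both, match their baseline histograms by changing illumination alone, starting with the 90th percentile below about 1,200 counts, or 30% of your range. Measure and record the power. Report ΔF/F0, remembering that a larger F0 reduces it for the same absolute rise, and verify that no cell's pixels reach 4,095 at the peak.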